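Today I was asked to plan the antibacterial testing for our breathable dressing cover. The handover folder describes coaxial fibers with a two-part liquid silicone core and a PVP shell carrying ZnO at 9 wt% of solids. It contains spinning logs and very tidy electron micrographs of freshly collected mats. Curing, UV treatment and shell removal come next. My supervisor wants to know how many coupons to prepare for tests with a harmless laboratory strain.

Before counting coupons, I need to know that this recipe makes something breathable. Those pictures show a PVP casing, which would look tidy whatever was happening inside. With ZnO against liquid silicone, I could lose the pores when the casing comes off and be left with a film containing roughly 1 wt% oxide. The reason is unsettled, but I can check the outcome by finishing one existing mat and pushing air through it. Colony counts would never warn me, since a film can kill bacteria perfectly well.

I will therefore budget for a batch in which the ZnO goes on after the network is fixed.

First I'll spin with nothing added to the PVP solution, onto mesh heated to 100 °C, and leave the mats at that temperature for 24 hours. Three ethanol rinses will take off the shell. I'll then find each dry membrane's mass, subtracting the mesh.

The bath should offer 4–14% of that mass as ZnO, at 0.1–0.35 mg/mL in isopropanol. For a 50 mg mat at 12%, I need 6 mg, and dividing by 0.3 mg/mL gives 20 mL. I'll immerse the mat on its support, give it two hours at 365 nm and 5 mW/cm², then rinse and dry it. I want several loadings, because a light one may be inactive and a heavy one may make airflow erratic.

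Next come fresh micrographs and airflow at 100 Pa, with the mask range of about 80–180 L/(m²·s) as a provisional benchmark. Even plain mats may miss that half the time, so I'll spin about double what the assay needs, including several controls.

Only open mats will supply coupons. I'll compare them with UV-exposed plain silicone and keep the lowest loading that works well enough. Any barrier claim needs separate filtration measurements, as the alcohol will drain the fibers' charge.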